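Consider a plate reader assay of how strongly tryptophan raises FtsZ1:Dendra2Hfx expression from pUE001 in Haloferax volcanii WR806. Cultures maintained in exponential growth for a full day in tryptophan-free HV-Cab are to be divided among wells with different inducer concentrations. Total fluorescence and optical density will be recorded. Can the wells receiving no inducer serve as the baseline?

They can. Uninduced cells need special care when stationary cultures are scored under the microscope, because their dim FtsZ1 spots are about as common as the bright foci of induced pTA962 cells. These cultures, however, are growing exponentially, and in that state their bulk fluorescence is close to that of plasmid-free cells. No extra regrowth is needed.

Keep the gain constant, subtract medium blanks from both readings, and divide fluorescence by optical density. Then subtract the uninduced value from each induced value and plot the difference against tryptophan concentration.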